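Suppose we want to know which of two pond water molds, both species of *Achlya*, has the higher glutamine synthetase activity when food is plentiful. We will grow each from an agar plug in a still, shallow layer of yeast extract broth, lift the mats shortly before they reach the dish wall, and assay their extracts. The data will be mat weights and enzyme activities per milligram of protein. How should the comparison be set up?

Each activity reflects both the species and the broth around it at harvest. That broth starts with free amino acids at concentration C₀ in volume V. After a net uptake U, it holds C = C₀ − U/V. Because U can differ between species, identical starting broth does not ensure identical conditions.

Can continued growth vouch for C? It cannot in *Phytophthora infestans*, *Phytophthora mirabilis* or *Pythium ultimum*. In shallow rye broth, they remove about half the amino acids by 20% coverage and nearly all by 80%, yet keep gaining mass. *Achlya* needs checking for the same behavior.

We therefore need the remaining fraction itself, f = C/C₀. Deproteinize each dish's spent broth and an uninoculated reference with sulfosalicylic acid, and measure both on an amino acid analyzer.

For a round mat of diameter d in a dish of diameter D, coverage is (d/D)², so 20% means d ≈ 0.45D. Pilot each species there, adjusting the harvest until f is about 0.5 in both. No cutoff is established, so start by accepting 0.4 to 0.7, and discard cultures that fall below it.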